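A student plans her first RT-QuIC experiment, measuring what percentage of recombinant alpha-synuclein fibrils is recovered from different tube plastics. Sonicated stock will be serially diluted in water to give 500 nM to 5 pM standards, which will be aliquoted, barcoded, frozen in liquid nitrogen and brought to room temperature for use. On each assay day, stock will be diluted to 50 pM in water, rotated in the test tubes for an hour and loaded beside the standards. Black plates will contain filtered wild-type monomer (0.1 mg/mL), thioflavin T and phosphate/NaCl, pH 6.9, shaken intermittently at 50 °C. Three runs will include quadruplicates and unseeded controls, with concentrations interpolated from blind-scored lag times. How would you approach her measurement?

Reading concentration from lag time assumes that a given mass of fibrils seeds equally well in the standards and the samples. Lag depends on the number of active fibril ends, so I want to compare what happens to each before loading. Her standards are diluted, frozen and thawed, whereas her samples are freshly diluted from stock.

Frozen aliquots are a natural choice for the robust, tissue-derived prion seeds behind RT-QuIC. Purified alpha-synuclein fibrils are less forgiving. They can lose monomers in the cold, and freezing and thawing can fragment or clump them. At picomolar concentrations in water, there is almost no free monomer to oppose dissociation and no other protein to protect them from ice or tube walls. Liquid nitrogen shortens the freezing step, but warming to room temperature will not rebuild lost seeds. Weakened standards would inflate recovery, possibly beyond 100%, while fragmentation could bias it downwards. Identically treated aliquots could reproduce that error in all three runs.

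The standards also touch plastic, so they can suffer the very loss she is measuring. If her 50 pM standard retained only half its seeds, a test tube that also lost half would appear to give complete recovery.

The reaction itself worries me less. Shaking at 50 °C could encourage spontaneous aggregation, but filtering the monomer reduces that risk and unseeded wells will reveal it. Her range also extends down to 10% recovery, which seems reasonable.

I would make two changes. She should prepare unfrozen standards immediately before loading, in low-binding tubes, from the same room-temperature stock as the samples. She should also load some of the 50 pM dilution with minimal plastic contact and express recovered seeding activity against that reference. I am fairly confident that the original plan risks distorted percentages, though the size of the bias is uncertain and the ranking of plastics might survive.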